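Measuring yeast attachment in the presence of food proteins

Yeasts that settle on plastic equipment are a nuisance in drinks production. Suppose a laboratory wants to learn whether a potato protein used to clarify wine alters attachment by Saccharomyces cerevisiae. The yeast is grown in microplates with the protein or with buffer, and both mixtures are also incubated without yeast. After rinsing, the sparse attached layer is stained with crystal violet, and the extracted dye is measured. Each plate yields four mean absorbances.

Giving each culture its matching yeast-free blank assumes that the protein retains equal dye with and without cells. In bacterial assays, protein alone can stain more than a culture containing it, so this correction can manufacture inhibition. How often that happens with yeast is unknown, and the four raw means should always be plotted first. Protein-only wells that clearly outstain treated cultures cannot be their background.

Use yeast-free buffer medium as the single blank for both cultures, and report two separate quantities:

D = culture with protein − culture with buffer

I = yeast-free protein medium − yeast-free buffer medium

Test D across independent experiments, and present I as the interference control. If somewhere between none and all of the interference persists among cells, the true effect lies between D − I and D, apart from sampling error. Matched blanks silently select the most inhibitory end of that range.

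Provided untreated yeast stains clearly above the blank, a D near zero indicates no detectable change. Extra dye retention cannot explain a clearly negative D, but could explain a positive D smaller than I. Microscopy or viable counts of attached cells can settle doubtful cases.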